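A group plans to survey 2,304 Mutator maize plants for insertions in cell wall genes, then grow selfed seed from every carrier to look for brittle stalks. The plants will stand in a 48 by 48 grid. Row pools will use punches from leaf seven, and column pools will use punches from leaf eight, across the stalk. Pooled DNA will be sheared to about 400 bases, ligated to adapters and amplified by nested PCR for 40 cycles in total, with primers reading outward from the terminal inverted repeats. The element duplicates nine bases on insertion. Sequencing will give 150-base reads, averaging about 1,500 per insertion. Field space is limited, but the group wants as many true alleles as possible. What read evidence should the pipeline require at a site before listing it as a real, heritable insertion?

It's tempting to demand lots of reads from both ends of the element, with the nine-base duplication between them. Let's see what that would buy us, given that a false call costs field space and a missed one costs an allele.

Our main worry is somatic transposition. A somatic insertion has two ends and a perfect duplication too, so those features cannot establish heritability. The sampling helps much more. Leaves seven and eight lie on opposite sides of the stalk, so a small sector should reach only one pool, whereas an inherited insertion should reach both a row and a column. A large early sector might span both leaves, but that should be uncommon.

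Could depth substitute for that match? After 40 cycles, a few molecules can yield hundreds of reads, so we can't trust abundance alone. Still, with about 1,500 reads per insertion, we can comfortably discount a trickle that might come from misassigned barcodes.

Would we need the second end to exclude chimeras? A chance ligation or PCR chimera is very unlikely to recur at the same base in two independently prepared pools. Mispriming could recur, but it should lack the element's terminal bases beyond the primer and tend to appear throughout the grid. Old, shared insertions would also appear in many pools.

Meanwhile, requiring both ends could lose real alleles. One flank may be repetitive, deleted or difficult to amplify, or one terminal repeat may match the primers poorly. More depth won't reliably rescue those, and the row and column match already supplies independent confirmation.

So we should list a site when a uniquely mapped element-to-genome junction appears well above background in one row and one column, and accept either end alone. When both ends appear, we merge them using the nine-base offset and count that as extra support. I expect most such calls to be heritable and am fairly confident, though we can't predict how many will be one-ended. As a precaution, we should check sites found in a few rows and columns by PCR on the candidate plants before planting, since siblings may share a true allele.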